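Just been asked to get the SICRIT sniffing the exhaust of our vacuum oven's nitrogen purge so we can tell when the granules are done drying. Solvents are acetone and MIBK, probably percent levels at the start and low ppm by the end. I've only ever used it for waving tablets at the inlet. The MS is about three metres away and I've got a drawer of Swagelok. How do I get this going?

Take a small, heavily diluted slipstream from the pump exhaust, since percent levels will saturate the source and can burn in air.

1. Tee in at atmospheric pressure, before any exhaust trap. A dry pump is best, because oil holds solvent and delays the endpoint.

2. Run 1/8 inch stainless tubing at about 70 °C, with a particle filter. Push 100 to 200 mL/min through it using a small solvent-rated pump, venting to extraction.

3. Near the source, meter about 2 mL/min into 2 L/min of nitrogen. Bubble about three quarters of that nitrogen through pure water, hold it steady and allow ten minutes to settle. In dry gas, protonation can be harsh enough to fragment ketones almost completely, making wet granules look done. Supply more than the MS draws, with an open overflow tee to extraction. Have the flammability arrangements reviewed, and make sampling stop if dilution fails.

4. Follow m/z 59 and 101 in positive mode, plus the dimers at 117 and 201. If dimers dominate, dilute further or divert the early exhaust. Reduce to about 1:20 near the end.

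5. Check the blank and lag time with an empty oven, then with a little of each solvent separately, since fragmenting MIBK can add to acetone's 59.

MIBK will probably clear last. Set the endpoint against headspace GC of granules from a few batches, keeping purge flow and pressure constant. To confirm a plateau, pause the purge briefly and restart it, as a solvent surge means they're still drying.

If heated plumbing must wait, start with gas bag samples diluted in humidified nitrogen.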